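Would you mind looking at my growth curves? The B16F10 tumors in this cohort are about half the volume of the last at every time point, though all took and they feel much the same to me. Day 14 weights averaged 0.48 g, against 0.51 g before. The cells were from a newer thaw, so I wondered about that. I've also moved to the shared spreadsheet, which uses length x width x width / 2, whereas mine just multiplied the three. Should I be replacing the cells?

No, keep the cells. The change of formula explains the difference, and your tumor weights of 0.48 and 0.51 g show that the cohorts grew essentially alike.

Multiplying three dimensions gives the volume of a box, while the shared formula approximates an ellipsoid, which fills about half of that box. A tumor measuring 10 x 10 x 10 mm comes out at 1,000 mm³ your old way and 500 mm³ the new way. Since a gram of tumor is roughly 1,000 mm³, the new figures should also sit closer to your weights.

To put the curves on the same footing:

1. Recalculate the old cohort from the raw caliper readings using length x width x width / 2, with width always the shorter of the two measurements.
2. If you only kept the volumes, halve them. This is exact if your third number was width again, and approximate if you measured height separately.
3. Replot both cohorts, which should now overlap within the usual scatter. A small remaining gap can come from height having differed from width.

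Do check which formula your animal protocol uses for its volume limit, because the same cutoff now allows a tumor about twice as large. Any volume threshold you use for starting treatment needs converting too.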